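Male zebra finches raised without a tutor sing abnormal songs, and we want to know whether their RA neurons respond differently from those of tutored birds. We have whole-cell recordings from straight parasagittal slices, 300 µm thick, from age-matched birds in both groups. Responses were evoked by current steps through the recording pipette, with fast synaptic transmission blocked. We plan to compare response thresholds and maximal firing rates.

The cutting plane matters when the outcome is the total strength or number of HVC inputs recruited by tract stimulation. A straight parasagittal cut can sever those axons, which is the reason for mounting hemispheres dorsal side down on a ramp of about 26°. Here the stimulus enters through the pipette, so no response depends on an intact HVC axon. The existing slices are suitable, and we will analyze them as usual.

For each neuron, we will plot firing rate against injected current. We will extract the smallest current that elicits a spike, the slope of the rising part of the curve, and the highest sustained rate. Input resistance will be the steady voltage change divided by the current during small hyperpolarizing steps.

Recordings with unstable access resistance will be excluded by someone unaware of rearing condition. Each outcome will enter a mixed model with rearing as a fixed effect and bird as a random effect, because cells from one animal are not independent. We will report group differences with 95% confidence intervals.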